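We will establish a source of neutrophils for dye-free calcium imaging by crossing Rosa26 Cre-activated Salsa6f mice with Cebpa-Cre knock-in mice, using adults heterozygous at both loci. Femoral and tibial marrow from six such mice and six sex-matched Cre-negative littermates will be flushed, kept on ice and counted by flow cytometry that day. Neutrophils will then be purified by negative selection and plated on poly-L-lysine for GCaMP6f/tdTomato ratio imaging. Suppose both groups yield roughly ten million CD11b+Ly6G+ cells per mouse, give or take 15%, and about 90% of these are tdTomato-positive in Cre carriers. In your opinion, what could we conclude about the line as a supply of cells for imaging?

A useful supply line must make enough neutrophils and label most of them. Carrying Cre at the Cebpa locus and expressing a calcium-binding reporter throughout maturation could conceivably impair neutrophil production, but the littermate comparison tests this directly. Cre-negative mice express neither protein, so a substantial defect would appear as a lower count in carriers. Both groups instead give about ten million cells. With six mice each and 15% scatter, a difference much beyond roughly 20% is unlikely, and anything smaller would hardly affect supply.

At 90% labelling, each carrier provides about nine million reporter-positive neutrophils before purification. Even losing half during negative selection would leave four to five million, enough for dozens of dishes at 100,000 cells each. The unlabelled minority is easily excluded by its lack of tdTomato.

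The line is a good source of cells for dye-free calcium imaging, providing essentially normal marrow neutrophil numbers with the reporter expressed in about nine cells out of ten.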